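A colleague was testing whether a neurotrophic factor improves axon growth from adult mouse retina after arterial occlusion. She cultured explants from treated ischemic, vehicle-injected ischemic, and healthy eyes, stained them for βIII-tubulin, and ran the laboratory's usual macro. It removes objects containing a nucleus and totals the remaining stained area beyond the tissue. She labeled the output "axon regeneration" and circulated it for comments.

The label is not yet justified. Müller cells and astrocytes emigrate more after ischemia, and a subset stains for βIII-tubulin. Removing nucleated objects misses long glial processes that remain anchored in the explant with no visible nucleus. Her totals could therefore increase while axon growth stays unchanged.

The essential revision is a GFAP co-stain. On coded images of the entire border, she should count fine, continuous, tubulin-positive fibers that cross a line 200 µm out and are GFAP-negative there. She should settle overlaps with confocal sections, because having the macro delete GFAP pixels would remove axons traveling over glia. Five to eight attached explants of equal size should be averaged for each retina.

She should also report outlying GFAP area divided by explant area, plus the number of cells bearing both markers, since the factor might affect glia too. The glial contribution in her mice is unknown until she looks. If it proves negligible in all three groups, she can keep using area.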